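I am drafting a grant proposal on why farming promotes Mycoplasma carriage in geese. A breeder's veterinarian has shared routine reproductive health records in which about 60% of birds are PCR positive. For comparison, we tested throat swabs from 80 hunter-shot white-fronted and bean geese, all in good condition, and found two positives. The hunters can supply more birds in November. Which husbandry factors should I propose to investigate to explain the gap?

First establish that there is a gap. Your wild figure describes throats, whereas the farm's reproductive checks probably used cloacal or genital samples. Cloacal carriage is also common in healthy wild geese, and throat swabs can overlook the great majority of it. Sampling site alone could explain your contrast.

Ask the veterinarian which site and assay were used, and make a matched comparison your first aim. In November, insert a sterile synthetic swab 1–2 cm into the vent of each fresh carcass and roll it against the cloacal wall. Keep it cool in PCR-compatible medium and freeze it that day at −20 °C or lower. Sample the farm birds at the same site, and test both groups with one genus-specific 16S rRNA PCR, including an internal amplification control. Calculate positives over birds tested for each species and site.

Wild goose data are scarce, and rates may vary with season, population and sampling after death. Swab the carcasses' throats too, and compare the numbers positive at just one site. Pursue husbandry only if a difference remains between the cloacal results.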